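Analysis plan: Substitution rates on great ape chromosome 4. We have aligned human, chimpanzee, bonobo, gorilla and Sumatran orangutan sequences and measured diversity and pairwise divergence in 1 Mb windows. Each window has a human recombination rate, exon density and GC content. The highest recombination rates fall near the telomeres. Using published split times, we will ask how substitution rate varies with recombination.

The concentration of recombination near the telomeres matters because ape chromosome ends also diverge about 5% faster. This small excess can make the overall relationship positive even where the interior relationship is negative.

We will first locate any terminal upturn in divergence at increasing split depths. We will then calculate the covariance of divergence d with recombination r for the full chromosome and its middle half, varying the boundary around that upturn.

For split time T and substitution rate k, we will fit

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Intervals will come from resampling the same blocks for every pair, because pairs sharing a node are nearly duplicates. Changes far exceeding present-day diversity–recombination covariances will count against ancestral population size as the explanation. We will also assess exon density and GC content as confounders.

Both fits will be reported. An increasingly negative interior covariance will be read as slower substitution at higher recombination, consistent with purifying selection, although mutation rate variation remains possible. Because support is limited and mixed, we will verify the pattern chromosome by chromosome.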